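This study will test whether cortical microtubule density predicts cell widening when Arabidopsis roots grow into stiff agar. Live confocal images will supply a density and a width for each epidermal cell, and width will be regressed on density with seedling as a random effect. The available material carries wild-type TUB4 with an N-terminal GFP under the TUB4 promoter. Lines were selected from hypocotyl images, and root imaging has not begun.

The reporter will be replaced before data collection. Wild-type GFP-TUB4 labels aerial tissues but remains cytosolic in roots, so low counts would reflect failed incorporation and undermine the regression. Additional transformants are unlikely to solve this, and 35S expression impairs growth.

We will introduce T166A, numbered from the tubulin initiator methionine, into the existing native-promoter construct. Removing this phosphorylation site strongly improves root labelling. About ten independent lines will be assessed in root epidermis, alongside the original fusion, for distinct filaments over a low cytosolic background.

Density will equal the number of filaments crossing a transect divided by transect length. Intensity peaks must coincide with an independent microtubule label. Anti-tubulin staining in both soft and stiff agar will establish whether sparse labelling represents sparse microtubules.

Because reports of normal growth are only qualitative, lines must also match untransformed plants in elongation, skewing and cell-file twisting. Only lines passing these checks will enter the regression. Catastrophe and shrinkage rates will not be analysed, since normal dynamics remain unestablished for this reporter.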